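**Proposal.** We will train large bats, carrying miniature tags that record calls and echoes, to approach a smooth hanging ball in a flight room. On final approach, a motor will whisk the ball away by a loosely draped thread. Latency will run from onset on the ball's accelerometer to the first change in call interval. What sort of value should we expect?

**Review.** The interval starts inside the target but ends in the animal. Any early motion that the target registers without revealing it to an observer will be included, however quick that observer is.

Gathering up the thread and spinning a smooth ball probably tell a bat very little. On comparable porpoise rigs, the sensor can lead the echo's reversal by roughly 100 ms. That figure won't transfer to a motor in air, so I can't offer a number, but I suspect yours will make the bats look too slow.

Please build echograms from the tags and measure from the apex of the V, where the ball's range starts to grow. If the ball never outruns the bat, use the first abrupt change in slope. Measure how far the accelerometer leads, and inspect that stretch for earlier echo changes, including any from the thread. Report acceleration as the strength of the pull.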